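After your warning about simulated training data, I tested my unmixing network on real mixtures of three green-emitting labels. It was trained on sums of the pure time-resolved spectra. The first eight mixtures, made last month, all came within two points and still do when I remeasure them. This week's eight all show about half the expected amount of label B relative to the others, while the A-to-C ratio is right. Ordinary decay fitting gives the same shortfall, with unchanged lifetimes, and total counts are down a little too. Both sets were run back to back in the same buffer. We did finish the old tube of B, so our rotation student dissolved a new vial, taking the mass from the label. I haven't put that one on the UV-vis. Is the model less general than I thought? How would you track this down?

Your model looks fine, and the new B stock is probably about half as concentrated as you think. Ordinary fitting sees the same shortfall, the old mixtures still work, and unchanged lifetimes with fewer counts point to less B.

1. Run the new stock on the UV-vis, diluted to a peak absorbance of 0.1 to 1, and calculate its concentration from the extinction coefficient. Label masses on small vials are often nominal and can include salt or water.
2. If it reads low, look for undissolved dye in the vial or cap, then vortex, spin down and remeasure. Go over the solvent volume and molecular weight with your student too.
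3. If the concentration is right, make one fresh mixture yourself. A correct result points to a dilution slip in this week's batch.
4. If that mixture is still low, compare B's fluorescence per unit absorbance with your old standard, keeping absorbance below 0.05. A low value suggests nonfluorescent material in the new lot, so replace it or calibrate it by fluorescence.

If the stock is simply dilute, recalculate the expected fractions and rescore this week's eight, which remain useful validation samples. Don't retrain on the nominal values, as that would teach the network the error. From now on, check each new stock by absorbance before the old one runs out.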